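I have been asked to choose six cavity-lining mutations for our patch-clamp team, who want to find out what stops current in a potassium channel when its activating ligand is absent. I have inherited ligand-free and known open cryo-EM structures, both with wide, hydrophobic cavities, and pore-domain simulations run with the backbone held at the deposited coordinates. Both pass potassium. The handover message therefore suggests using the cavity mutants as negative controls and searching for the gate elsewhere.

I should rerun both pores with every protein position restraint removed before choosing any mutants. A hydrophobic cavity can stop ions by losing water, but its inner helices may first need to approach and turn greasy side chains inward. Holding the backbone prevents that, so my supposed negative controls could sit in the gate itself.

After minimization and 50 ns of restrained filling, I will release both systems for at least 200 ns without voltage, continuing until cavity water, opposing helix distances, side-chain orientations and hinge hydrogen bonds settle. Each then gets five unrestrained 1 µs replicas at 300 mV in 1 M KCl. Current is I = Ne/t, for N net crossings of elementary charge e in time t.

If water and current both drop far below the open control, I will target the residues that turn inward, provided the compaction is modest, repeatable, absent from the control and leaves the tetramer whole. Simulation cannot establish that this is the physiological closed state, so the recordings will test a hypothesis.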